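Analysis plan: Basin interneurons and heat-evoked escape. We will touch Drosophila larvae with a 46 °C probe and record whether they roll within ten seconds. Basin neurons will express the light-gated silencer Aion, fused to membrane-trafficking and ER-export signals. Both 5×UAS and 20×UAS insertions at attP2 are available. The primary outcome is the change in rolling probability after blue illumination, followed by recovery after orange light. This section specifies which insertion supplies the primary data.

The 5×UAS insertion is the default. Improved trafficking lowers the expression required, and excess can depress rolling without illumination, distorting the reference for every later comparison. Before analysing light effects, we will compare dark-reared, retinal-fed larvae with parental and no-retinal controls. An abnormal baseline disqualifies a line however well it responds to light, and prompts a leak check followed by lower expression. We will consider 20×UAS only if 5×UAS leaves baseline intact but silences inadequately. Because evidence for this risk is narrow, either insertion must pass the same test.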